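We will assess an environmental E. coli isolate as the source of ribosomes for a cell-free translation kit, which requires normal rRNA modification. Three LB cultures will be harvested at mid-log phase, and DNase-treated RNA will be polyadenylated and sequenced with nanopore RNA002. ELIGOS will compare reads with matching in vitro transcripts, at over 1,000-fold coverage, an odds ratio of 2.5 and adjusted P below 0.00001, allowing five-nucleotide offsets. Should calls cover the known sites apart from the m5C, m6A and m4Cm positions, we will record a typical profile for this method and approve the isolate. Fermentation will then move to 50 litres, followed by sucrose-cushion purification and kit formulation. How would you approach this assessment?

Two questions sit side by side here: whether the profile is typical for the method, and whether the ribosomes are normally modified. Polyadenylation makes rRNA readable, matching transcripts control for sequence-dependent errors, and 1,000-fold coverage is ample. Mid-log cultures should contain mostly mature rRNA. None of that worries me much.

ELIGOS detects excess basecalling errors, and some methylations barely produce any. But our rule excuses whole chemical classes, while the pore reads each base within its surrounding sequence. Would a normal strain really lack a call at every one of these positions? Chemistry cannot tell us. Limited experimental evidence with this method indicates that the three m5C sites, m4Cm1402 and 23S m6A1618 are normally missed, whereas 23S m6A2030 is normally called. At our coverage, its absence would suggest reduced methylation by RlmJ, so we could be approving a defective isolate as typical. Results are mixed between laboratories, so we need to check this in our own pipeline.

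I would withhold approval on that pattern and process wild-type K-12 identically, comparing error rates around A2030. If K-12 gives the call and the isolate resembles the unmodified transcript, loss is likely. If both lack it, the site is undetermined. In either case, we should settle A2030 with a site-specific assay such as SELECT before fermenting 50 litres.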